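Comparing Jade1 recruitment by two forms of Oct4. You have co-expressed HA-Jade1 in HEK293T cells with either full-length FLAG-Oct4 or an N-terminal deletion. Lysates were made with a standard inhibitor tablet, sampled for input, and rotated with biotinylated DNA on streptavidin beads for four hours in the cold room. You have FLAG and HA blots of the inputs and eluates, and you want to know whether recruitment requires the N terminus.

Before interpreting the eluates, establish that both forms of Oct4 lasted through binding. A deletion can expose a region that invites degradation, even at 4 °C, and standard tablets inhibit the proteasome poorly. A disappearing construct recovers little Jade1, which makes the missing region look essential. Your inputs were taken too early to reveal this.

Repeat the pull-down as follows.

1. Add fresh MG-132 at 20 µg/mL, about 42 µM, to every lysate alongside the usual protease and phosphatase inhibitors. This is a 1:500 dilution of a 10 mg/mL DMSO stock. Include the controls, and supplement dilution and binding buffers too.
2. Pilot MG-132 against DMSO alone. Blot whole reactions, beads included, at the start and end of binding.
3. Divide final signal by starting signal for each FLAG construct and for Jade1. If any value falls well below one, shorten the incubation or adjust the inhibitors. Normalization cannot repair a reaction that has lost most of its bait.
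4. Check the DNA. Oct4 recruits Jade1 preferentially on the dimer-binding MORE element, so use that in place of a simple octamer. Bind for four hours at 4 °C in 100 mM KCl, then wash three times at the same salt concentration.
5. Measure Jade1 in every input. Full-length Oct4 can lower co-expressed Jade1, which flatters the deletion. Calculate bound Jade1 divided by input Jade1, subtract that ratio for a Jade1-only control, and compare at similar Oct4 recovery. If inputs differ greatly, express Jade1 separately and add equal amounts.

The evidence for this protection is thin and the minimum dose is unknown, so rely on your pilot. MG-132 also inhibits calpains and some cathepsins, so a rescued band does not identify the protease. Adding it at lysis cannot restore protein already lost in the cells.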